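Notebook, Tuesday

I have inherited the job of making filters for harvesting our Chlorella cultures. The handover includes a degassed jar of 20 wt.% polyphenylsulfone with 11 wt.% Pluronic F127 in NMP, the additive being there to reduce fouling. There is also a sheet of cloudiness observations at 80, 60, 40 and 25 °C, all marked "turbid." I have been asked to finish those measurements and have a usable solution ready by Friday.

Ordinarily I would fill the gaps with a slow cooling ramp and hold wherever the sample cleared, but that range contains no clearing point. This blend demixes when heated, and with so much F127 I should expect two phases anywhere from 20 °C to about 200 °C. I need to go much colder than the sheet does.

Today I will gently remix the jar, fill a few vials, and leave them sealed at about −16 °C. Finding a gel tomorrow would be no reason to throw them out. I will give a couple of them several hours, unopened, to reach room temperature, then look for clarity and even flow. The others can stay cold in case one night is too short.

I have little evidence on timing or on our particular polymer grades, so these vials are my check. I will also time how long a cleared one stays transparent, since it only remains usable because separation is sluggish.

If that works, the jar gets the same cycle and I cast as soon as it is ready. I must label it "Do not heat" and keep the plate and knife at ambient temperature.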